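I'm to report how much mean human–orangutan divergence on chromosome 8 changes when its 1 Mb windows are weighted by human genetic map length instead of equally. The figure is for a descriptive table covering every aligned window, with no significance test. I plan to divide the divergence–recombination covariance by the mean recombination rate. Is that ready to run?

Most people would object that neighbouring windows aren't independent, but that affects error bars, and this table needs none.

I am also merging unlike regions into one number, which lets one region conceal another. Great ape chromosome ends recombine heavily and diverge faster, so the overall covariance can be positive while the interior's is negative and falls with split time. Reports are mixed, and anyone describing the interior should check it separately.

To mislead me, though, the total would have to stand in for a part, and my question concerns the total itself. The weighted mean minus the plain mean equals Cov(divergence, recombination) divided by mean recombination, whichever windows produce that covariance. The ends belong in the answer. I'll keep every window and run it as planned.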